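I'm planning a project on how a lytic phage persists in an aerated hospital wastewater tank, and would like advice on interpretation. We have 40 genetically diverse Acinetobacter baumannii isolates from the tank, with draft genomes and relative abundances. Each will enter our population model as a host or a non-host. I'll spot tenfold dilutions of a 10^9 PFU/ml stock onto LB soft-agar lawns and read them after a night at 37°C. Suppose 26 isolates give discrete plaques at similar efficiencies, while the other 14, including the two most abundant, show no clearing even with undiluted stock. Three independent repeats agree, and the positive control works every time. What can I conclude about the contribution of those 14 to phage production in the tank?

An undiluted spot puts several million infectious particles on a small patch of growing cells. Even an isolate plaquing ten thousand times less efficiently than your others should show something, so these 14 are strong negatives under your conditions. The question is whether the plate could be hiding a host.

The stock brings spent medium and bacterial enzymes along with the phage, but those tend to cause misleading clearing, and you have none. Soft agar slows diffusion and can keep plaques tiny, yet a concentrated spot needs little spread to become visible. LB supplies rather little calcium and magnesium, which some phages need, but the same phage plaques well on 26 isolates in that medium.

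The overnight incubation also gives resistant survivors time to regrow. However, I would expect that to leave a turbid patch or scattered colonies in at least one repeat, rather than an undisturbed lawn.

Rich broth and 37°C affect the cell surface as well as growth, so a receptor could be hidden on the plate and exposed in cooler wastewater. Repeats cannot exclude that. Does a blank lawn, then, tell us whether suspended cells release phage? It shows only that too few cells died to thin the growth on agar. A. baumannii can vary its capsule, so a receptor might be available in liquid, or on a minority of cells whose neighbours cover the loss. A true non-host would give the same blank plate.

Reasoning takes me only as far as that risk. There is limited experimental evidence in this species that some lawn-negative strains do multiply phage in broth, but which of yours will, and how strongly, cannot be worked out from these facts. With the two commonest isolates involved, even modest output could dominate the model.

I would leave all 14 unclassified and measure amplification directly. Add about 10^4 PFU/ml to a shaken broth culture of each, transfer 1:100 daily for three days, and titre cell-free samples on one of the 26 plaquing isolates. Include a flask without bacteria to measure carryover, and a known host to show that the assay works. Titres staying well above carryover identify a host, even if the culture remains turbid.

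I am confident that the spots alone cannot justify zero production. For now, the contribution of these 14 is unknown.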